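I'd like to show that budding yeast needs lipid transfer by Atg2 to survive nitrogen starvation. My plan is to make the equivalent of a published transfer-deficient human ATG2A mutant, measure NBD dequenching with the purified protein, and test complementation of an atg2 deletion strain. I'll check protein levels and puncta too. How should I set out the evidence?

The usual argument pairs low dequenching with failed complementation, but poor membrane tethering could explain both. Practical experience points to that extra defect in human ATG2A mutants in vitro; whether yeast equivalents share it is unknown, so check yours. Compare mutant and wild-type Atg2 near 250 nM, reading tethering by absorbance at 405 nm in the dequenching wells. Include no-protein and liposome-free controls. If tethering is weak or untested, say that it cannot be excluded as the cause. If only transfer is lost, with normal levels and localisation, argue for a transfer requirement.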